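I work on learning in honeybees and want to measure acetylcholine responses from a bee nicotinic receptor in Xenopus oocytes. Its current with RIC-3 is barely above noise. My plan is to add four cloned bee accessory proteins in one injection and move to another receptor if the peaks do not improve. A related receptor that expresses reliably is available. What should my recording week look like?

Give each of the four proteins its own group before you abandon anything. With the nematode receptor Brugia malayi ACR-16, a helper that yields some current when added to RIC-3 yields less or none in a pool. Whether bee receptors with bee helpers behave that way is not established, so let your experiment check it.

From one oocyte batch, prepare receptor plus RIC-3, four groups that each add one candidate, and a group that adds all four. That last group matters because some receptors need combinations. Record them all on day two beside your reliable relative, using the same acetylcholine application, and compare again on day three.

Repeat the best condition in a fresh batch. If the mixture does worse than a single addition, equalize total RNA with an unrelated cRNA to distinguish interference from RNA load. If every test group is silent, you have no verdict on pooling, and pairs are the next thing to try.

Adopt the four-protein mix only if it equals or exceeds the best single addition. Otherwise, continue with that single helper and RIC-3.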